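Products that are never cleared can come to control the catalyst beside them. A platinum and nickel glucose sensor reads progressively lower with reuse, possibly because gluconate, made from the sugar, stays on the nickel. A harsh negative pulse fails to prevent this, whereas a gentle negative hold between scans helps, apparently by releasing the product.

Exercise.

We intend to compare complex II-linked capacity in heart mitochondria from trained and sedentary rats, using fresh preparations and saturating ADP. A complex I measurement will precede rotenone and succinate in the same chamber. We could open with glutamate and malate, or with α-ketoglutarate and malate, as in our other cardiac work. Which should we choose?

Solution. Complex II corresponds to the nickel, and oxaloacetate, its inhibitor, to gluconate. Rotenone, like the harsh pulse, may give false reassurance. In mouse brain, an α-ketoglutarate start depresses the succinate rate by 40% or more, probably by favouring oxaloacetate formation. If heart does likewise, a training effect could be missed.

Choose glutamate, because earlier substrates can matter even after rotenone. Unlike the sensor's cleaning step, it acts throughout the measurement, consuming oxaloacetate by transamination. Use 10 mM with 2 mM malate, then ADP, about 1.5 µM rotenone and 10 mM succinate. To learn whether heart is susceptible, test both backgrounds separately on each preparation and look for lower rates with α-ketoglutarate.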